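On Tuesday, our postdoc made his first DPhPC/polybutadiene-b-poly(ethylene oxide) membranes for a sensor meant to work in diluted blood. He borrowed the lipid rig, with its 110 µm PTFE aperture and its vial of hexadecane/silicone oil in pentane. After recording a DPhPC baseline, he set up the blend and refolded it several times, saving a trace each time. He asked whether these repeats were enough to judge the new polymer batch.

They are not enough, because every refolded membrane sat on the same oil. This hybrid is reported to become leaky with silicone oil, although it seals with plain hexadecane. DPhPC works with both, so his control would reveal nothing wrong. He should remove silicone residue from the chamber, fit a fresh film and pretreat with 4% v/v hexadecane in pentane, including for controls. Since the warning rests on a qualitative observation, he should compare independently prepared lipid and hybrid membranes under both pretreatments before attributing any leak to the batch.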